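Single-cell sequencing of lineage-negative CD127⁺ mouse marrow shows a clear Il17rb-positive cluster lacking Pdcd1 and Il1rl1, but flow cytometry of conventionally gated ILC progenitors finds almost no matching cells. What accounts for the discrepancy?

Most likely, the conventional gates exclude these cells. ILC progenitors are usually selected as α4β7⁺ Flt3⁻ CD25⁻ cells expressing PD-1 or PLZF, while marrow ILC2s are selected by ST2 or CD25. Late ILC2-committed precursors fall between the two, because α4β7 drops as IL17RB appears, and PD-1 is lost before ST2 comes on. Your cluster fits this stage, which your broader sequencing input would retain, although clustering alone cannot establish that.

The next possibility is transcript dropout. Droplet sequencing often misses Pdcd1 and Il1rl1, so these could be ordinary ST2⁺ ILC2s, particularly if the cluster has low UMI counts. Compare it with neighbouring clusters at similar depth, and check Gata3, Id2, Bcl11b, Il18r1 and Il2ra, along with T cell and mast cell genes to exclude contaminants.

Third, Il17rb RNA may not yield detectable surface staining. Marrow ST2⁺ ILC2s are your internal positive control. If they stain weakly, titrate the antibody and move it to PE or APC.

The quickest test is to reopen your flow files, gate only on live, single, Lin⁻ CD127⁺ cells, and plot IL17RB against ST2. Backgate the IL17RB⁺ ST2⁻ events through α4β7, PD-1, Flt3 and CD25 to see where they are lost. Check that the lineage cocktail matches the one used for sequencing, and use the cluster's frequency to calculate how many events to expect. You may need several million marrow cells to see a convincing population.

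If the cells appear, add IL-18Rα, which persists through commitment, and sort Lin⁻ CD127⁺ Flt3⁻ ST2⁻ IL-18Rα⁺ PD-1⁻ IL17RB⁺ cells without an α4β7 gate. Grow them on OP9-DL1 with IL-7 and SCF, about 20 ng/ml each, for 10 to 14 days alongside PD-1⁺ IL17RB⁻ progenitors. Producing only ILC2s, while the controls produce several lineages, would support commitment. If they remain elusive, use CITE-seq or index sorting with plate-based sequencing to link the transcriptome directly to IL17RB, PD-1 and ST2 protein.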